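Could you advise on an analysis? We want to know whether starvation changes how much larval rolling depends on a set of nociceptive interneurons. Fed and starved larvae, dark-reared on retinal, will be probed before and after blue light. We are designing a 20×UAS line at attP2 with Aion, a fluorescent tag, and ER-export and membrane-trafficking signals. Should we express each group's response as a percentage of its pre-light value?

Dividing by a starting value treats that value as untouched by your tool. I would question this whenever high production is combined with improved transport to the membrane, because the combination can supply more than is needed and change a circuit before it is deliberately switched off.

Your denominator is pre-light rolling, which this line is likely to depress. A smaller denominator makes the percentages noisier, and they would describe only the function that remains. You also cannot assume that the impairment is equal in fed and starved larvae, so an apparent effect of hunger might reflect different tolerance of the construct. Normalising would hide the problem by setting both starting points to 100%.

Settle the vector first. With those signals, Aion needs less expression than its parent. In larval nociceptive interneurons, 20×UAS impairs responses before illumination, for reasons not yet known, and 5×UAS provides enough for inhibition. Make the line with pUAST-attB at attP2 and leave out translational boosters as a precaution. In each feeding condition, check pre-light rolling against parental and no-retinal controls. If these match, test the interaction between feeding and light on the raw responses, and report the starting values beside any percentages.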